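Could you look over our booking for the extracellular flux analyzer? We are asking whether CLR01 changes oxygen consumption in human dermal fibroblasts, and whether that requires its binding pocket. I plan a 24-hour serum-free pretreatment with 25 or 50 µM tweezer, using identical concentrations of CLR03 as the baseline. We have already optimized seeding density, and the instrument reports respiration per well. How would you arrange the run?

I would run a tolerance plate before using the analyzer, because your baseline compound may be the more harmful one. Without serum, CLR03 can depress foreskin fibroblast viability within a day above approximately 17 µM, whereas CLR01 seems tolerated at your top dose. Depleted control wells consume less oxygen, which could conceal inhibition by CLR01 or mimic stimulation. The supporting evidence is limited, so check your own line.

Expose cells to each compound at 5, 15, 20, 25, 35 and 50 µM, copying your pretreatment exactly. Measure MTT and count nuclei, which matters especially when metabolism is your endpoint. Decide beforehand that a tolerated dose must preserve 90% of vehicle viability.

On the flux plate, include vehicle and equal concentrations that passed for both compounds, probably 5 and 15 µM. Lower these if CLR03 reduces both respiration and cell number, since normalizing per cell cannot undo stress.

Keep CLR01 at 25 and 50 µM, with viability measured alongside. Wherever CLR03 failed, use vehicle as the baseline and explain that pocket dependence remains untested at that dose.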